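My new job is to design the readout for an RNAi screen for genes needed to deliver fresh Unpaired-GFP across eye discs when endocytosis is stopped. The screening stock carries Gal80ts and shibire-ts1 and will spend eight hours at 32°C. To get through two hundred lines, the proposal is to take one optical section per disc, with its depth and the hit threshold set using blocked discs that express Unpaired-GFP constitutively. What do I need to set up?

Every hit will depend on whether that section contains the newly delivered protein, and I cannot assume it does. Cholesterol-modified Hedgehog-GFP in blocked wing discs is the warning. Expressed constitutively, it forms puncta and a basal membrane deposit, possibly of older or overexpressed protein. Induced at the start of the block, it still arrives, but mainly in puncta, with no deposit in view. Should Unpaired do something similar, I could be screening a nearly blank plane, where normal delivery and failed delivery look alike.

So the assay needs some groundwork.

First, I will rear the screening stock at 18°C and let the move to 32°C trigger expression and the block at once. The source cells need wild-type Dynamin to keep their own endocytosis running, and a fluorescent marker so that I can exclude them from the score.

Second, I need uninduced discs to define background and unblocked discs to show what stopping endocytosis changes.

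Third, I will image the entire thickness, lumen included, in steps of around 0.5 µm. Even Hedgehog collects somewhere else when it lacks cholesterol, so I should let Unpaired show me its own location.

Fourth, I will put several constitutive and several induced discs through the same block and microscope settings, then compare their basal membranes and their signal at other depths. Only agreement there would justify letting one guide the imaging of the other.

Fifth, I will set the hit threshold from induced, blocked discs carrying a control RNAi, summing background-corrected signal through the receiving tissue. Those are the discs that a knockdown with no effect should resemble.

Stacks will cost microscope time, but a misplaced plane could waste two hundred crosses. I will schedule the comparison first and write the screen around full-depth scores from induced discs.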